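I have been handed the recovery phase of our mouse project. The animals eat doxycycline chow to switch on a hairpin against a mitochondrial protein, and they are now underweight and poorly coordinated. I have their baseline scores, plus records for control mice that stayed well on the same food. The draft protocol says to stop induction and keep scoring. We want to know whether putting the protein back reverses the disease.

I need to restore the protein while doxycycline continues. I'll randomize impaired mice to empty vector or a hairpin-resistant transgene, titrated to roughly normal expression because excess can be toxic. Stopping the chow becomes a comparison arm.

Why isn't stopping enough? It also lifts a brake on mitochondrial translation, which might hurt only deficient animals. My healthy controls would stay flat under either explanation, so a genotype × withdrawal interaction couldn't separate them.

Reports of this vulnerability are sparse and inconsistent. I'll check whether our withdrawn mice improve before their protein rebounds.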